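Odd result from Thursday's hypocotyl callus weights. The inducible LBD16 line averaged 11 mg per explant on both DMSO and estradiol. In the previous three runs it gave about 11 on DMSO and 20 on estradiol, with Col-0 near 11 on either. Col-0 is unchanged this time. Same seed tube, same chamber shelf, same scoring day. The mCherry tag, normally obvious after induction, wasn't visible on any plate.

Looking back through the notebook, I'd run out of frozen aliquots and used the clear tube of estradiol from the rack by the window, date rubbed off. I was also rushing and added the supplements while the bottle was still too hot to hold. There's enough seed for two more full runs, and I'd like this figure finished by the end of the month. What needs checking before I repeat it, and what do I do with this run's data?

Absent mCherry and baseline weights point to failed induction, most likely from the undated, light-exposed stock. Hot medium is less likely, as estradiol is fairly heat tolerant.

1. Make fresh stock in DMSO and freeze dated, dark aliquots at −20 °C.
2. Test a few seedlings in liquid medium with fresh stock, old stock or DMSO, checking mCherry after 24 hours. If only fresh works, blame the tube. If both work, suspect heat or omission. If neither does, check the microscope, powder and seed identity.
3. Sow one repeat now to protect your deadline, but pour its plates after the test, supplementing at 50 to 55 °C. Confirm mCherry after two days.

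Keep Thursday's data recorded as a failed induction, exclude it from the figure on that basis, and report the exclusion. Your three good runs may already suffice.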